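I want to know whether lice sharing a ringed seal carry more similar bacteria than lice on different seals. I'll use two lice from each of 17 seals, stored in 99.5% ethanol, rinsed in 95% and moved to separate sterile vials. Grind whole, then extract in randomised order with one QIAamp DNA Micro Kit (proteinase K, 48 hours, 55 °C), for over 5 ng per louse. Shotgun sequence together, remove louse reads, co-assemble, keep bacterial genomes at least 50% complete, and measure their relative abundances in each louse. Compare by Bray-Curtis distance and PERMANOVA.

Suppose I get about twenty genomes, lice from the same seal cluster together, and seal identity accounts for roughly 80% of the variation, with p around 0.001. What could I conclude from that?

Let's first put that 80% on a scale. We are fitting 17 groups to 34 lice, so even random labels would explain about 16/33, or 48%, of the variation. Could the result just reflect so many small groups? We get a pseudo-F of about 4.3 and an adjusted R² of about 61%, and the permutation test already allows for the group count. The clustering is well beyond chance.

Next, single lice give little DNA, so some of our twenty genomes could be reagent or laboratory contaminants. To produce this result, though, contamination would have to be abundant and track seal identity. We have one kit, randomised extraction and joint sequencing, so it should mostly add shared background or noise. Background could track seals if their lice differed greatly in bacterial load, but it would need to make up much of the profiles. With whole lice yielding over 5 ng, that seems less likely than real community differences. Without blanks, we should be more careful about calling any particular genome a louse resident, and adding a few would help.

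So we can conclude that lice sharing a seal carry more similar bacterial communities than lice on different seals, at least among the bacteria abundant enough to assemble. Because we ground whole lice, that includes bacteria inside them and any still attached after rinsing. The result answers your question, while leaving open whether the similarity comes from the seal's blood or skin, a shared environment, or inheritance among related lice.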